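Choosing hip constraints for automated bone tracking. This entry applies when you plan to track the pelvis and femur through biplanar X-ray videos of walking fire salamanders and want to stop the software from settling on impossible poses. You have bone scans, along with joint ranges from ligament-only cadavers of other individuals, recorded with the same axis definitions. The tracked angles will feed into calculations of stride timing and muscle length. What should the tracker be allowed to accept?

Use the cadaver range to flag frames for review, and do not let the tracker force poses back inside it. Normal walking can read about 20° past the pooled cadaver limit for hip extension, as it does in at least one fire salamander. A hard stop would clip such a backward swing and pass the altered angles into your timing and muscle calculations. The reading could reflect true motion or a measurement offset, so simply moving the stop is premature too.

1. Build the reference from several cadavers, checking each for leftover muscle and sparse sampling. Walking can exceed an unusually restricted hip by more than 60°, and that hip can also make the variation between animals look misleadingly generous.
2. Track without clamping, and save each frame's distance outside the reference. Inspect both endpoints, because total excursion can look right while the whole swing is shifted toward extension.
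3. Examine the three rotations together. Combinations can fall outside even where the single-axis limits are met, slightly at the knee and at the hip just before toe-off, when internal rotation peaks.
4. Mark frames with an excess of roughly 20° as unconfirmed. Ask a colleague to repeat the pelvic registration and any X-ray alignment independently, using the existing scans, for the flagged pose and the closest cadaver pose. Do this before anyone reloads cadaver joints at higher torque.
5. Take the difference between the two attempts as an estimate of repeat error. Clear the flag if the excess vanishes or is within that error, and leave the reference unchanged.
6. For an excess that survives, try comparing the track with complete strides from living animals that were aligned without these constraints.

Set automatic rejection only for interpenetrating bones, a disarticulated joint, or a far greater departure from the screened pool. Send the other flagged frames to review with their angles intact.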